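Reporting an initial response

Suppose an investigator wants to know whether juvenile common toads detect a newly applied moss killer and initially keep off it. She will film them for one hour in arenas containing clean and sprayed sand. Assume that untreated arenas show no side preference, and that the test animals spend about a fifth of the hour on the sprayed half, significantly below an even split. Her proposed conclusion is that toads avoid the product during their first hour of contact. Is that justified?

Report the initial avoidance as proposed, using the one-hour data. The observation period matches the claim, the preference is clear, and the untreated arenas give no reason to attribute it to a favoured side.

Short tests cause trouble when they find nothing and that result is extended to a longer period. On freshly sprayed sand, juvenile common toads can spend roughly half their first hour on a pesticide that they clearly avoid over 24 hours. An investigator with an even split would therefore need a full day before judging whether the product is avoided. This investigator has no null result to misread, and nothing the animals do overnight could undo their response in the first hour.

The standard analysis applies. Express each animal's occupancy as 100 × treated time / (treated time + clean time), and present the Wilcoxon signed-rank comparison with 50% alongside the untreated results. State the substrate, application rate and duration so that readers can see what the finding covers. She should write it up without extending the recordings.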